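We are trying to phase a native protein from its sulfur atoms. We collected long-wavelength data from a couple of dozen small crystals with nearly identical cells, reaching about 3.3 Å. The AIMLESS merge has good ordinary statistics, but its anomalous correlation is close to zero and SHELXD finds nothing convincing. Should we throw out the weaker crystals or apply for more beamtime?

What stands out is that you have tried only one merging program. Sulfur's Bijvoet differences are about 1%, so leftover scaling errors can conceal them at any multiplicity. Before discarding or collecting anything, put every consistently indexed, unmerged data set through phenix.scale_and_merge with Friedel mates separate. It scales locally and weights data sets to protect anomalous differences, which can make an apparently hopeless substructure solvable. The evidence is limited, so compare both merges in SHELXC. If the signal stays weak, add data, aiming for multiplicity in the hundreds and overall I/σ well above 100.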